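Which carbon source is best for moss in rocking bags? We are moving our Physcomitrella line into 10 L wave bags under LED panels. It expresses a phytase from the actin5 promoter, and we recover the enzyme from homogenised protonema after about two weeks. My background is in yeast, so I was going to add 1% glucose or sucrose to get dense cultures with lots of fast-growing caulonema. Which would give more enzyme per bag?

Use neither, and let the moss photosynthesise in Knop medium with microelements and 1 g/L MES at pH 5.5. At 1%, either sugar can cost you most of an actin5-driven product over two to three weeks, and glucose is unlikely to give you appreciably more moss under lights. You would get your caulonema, but they do not predict yield. Auxin induces them too and has the opposite effect on product, so that is the additive to try.

Seed the bags at about 100 mg dry weight per litre. Leave three untreated and give three 10 µM 1-naphthaleneacetic acid, starting with addition around day 3. Track biomass, nitrate and tissue phytase for the whole fortnight. Compare enzyme per gram of fresh weight times total fresh weight, since auxin can reduce growth, and harvest when that figure peaks, possibly around days 7–9.

The sugar advice rests on one line making one protein, and lower doses are an open question. If you try some, keep sugar-free bags alongside until the end, because a first-week sample can miss the loss completely.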